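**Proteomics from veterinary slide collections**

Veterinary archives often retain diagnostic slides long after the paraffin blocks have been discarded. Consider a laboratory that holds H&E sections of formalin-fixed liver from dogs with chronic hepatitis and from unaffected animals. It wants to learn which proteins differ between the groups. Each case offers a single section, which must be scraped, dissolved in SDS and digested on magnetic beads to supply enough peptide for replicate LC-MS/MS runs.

For tissue stained in this way, the order of operations largely decides the yield. Conventional SP3 protocols reduce and alkylate in the lysate and purify the protein afterwards. With H&E material, up to four fifths of the peptide may be lost as a result. Purifying first restores approximately the yield of unstained tissue. Interference by eosin is the favoured, but unconfirmed, explanation.

The work therefore has three stages.

**Purify the protein.** Solubilise and de-crosslink the tissue in 300 mM Tris, pH 8, containing 2% SDS and no reducing or alkylating agent. Combine the clarified extract with ten times its protein mass of beads. Add 2.5 volumes of acetonitrile and agitate for 10 minutes. Collect the beads magnetically, discard the liquid, and wash in two changes of 70% ethanol and one of acetonitrile.

**Modify and digest.** Take up the beads in 80 µL of 50 mM ammonium bicarbonate. Incubate for 45 minutes at 50 °C with 10 mM DTT. Once cool, incubate for 45 minutes at 22 °C with 20 mM iodoacetamide, protected from light. Add one part trypsin per fifty parts protein, leave overnight at 37 °C, and give a matching addition four more hours.

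**Purify the peptides.** Detergent can survive the earlier washes. Add formic acid to 1%, which improves recovery, and then acetonitrile to 95%. After 10 minutes of binding, wash with acetonitrile and release the peptides in 2% DMSO.

This practice rests on limited evidence from human brain and should be verified for canine liver with the laboratory's own reagents. Prepare expendable stained and unstained sections from several dogs in each order. Quantify peptide fluorometrically and divide stained by unstained yield for equal tissue, expecting a value near one when purification comes first. Examine missed cleavages, and check that profiles cluster by animal. Identification counts are a poor test, because equal peptide loads give similar counts even after heavy losses.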